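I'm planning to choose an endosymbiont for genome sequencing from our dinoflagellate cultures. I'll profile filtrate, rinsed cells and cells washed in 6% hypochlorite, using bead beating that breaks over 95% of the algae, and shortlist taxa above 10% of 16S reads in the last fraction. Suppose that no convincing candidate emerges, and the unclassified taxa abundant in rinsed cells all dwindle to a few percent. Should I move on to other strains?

Poor lysis would be the usual suspect, but your extraction opens nearly all the cells. Consider instead that your screen admits only what withstands a destructive cleanup. Such a filter can discard the very thing being sought, if the cleanup penetrates too far or if much of the target is outside at the time.

Your dwindling taxa may therefore include the organism you want. A bacterium that inhabits dinoflagellates can make up a third of rinsed-cell reads yet less than 5% after bleach, perhaps because its DNA is damaged in place, or because it has a large extracellular population. New strains would face the same filter.

Go back to these cultures first, and shortlist taxa enriched in rinsed cells relative to filtrate. Record them as closely associated with location unresolved, since surface bacteria would dwindle too. Place their sequences in a phylogeny, giving priority to obligately intracellular groups such as chlamydiae, and use 18S sequencing to look for another eukaryote that could be the host. Commit to a genome once specific FISH, with an antisense control and confocal sectioning, puts a candidate inside the alga.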